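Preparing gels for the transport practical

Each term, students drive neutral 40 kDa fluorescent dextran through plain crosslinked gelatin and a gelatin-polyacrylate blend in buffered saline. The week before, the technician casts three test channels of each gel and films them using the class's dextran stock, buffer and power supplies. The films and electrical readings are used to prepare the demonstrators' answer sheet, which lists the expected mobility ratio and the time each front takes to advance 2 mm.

Use the test runs directly. Additional tracers are needed when a result must predict transport of a different-sized molecule. In that situation, a much larger dextran may move about half as fast in plain gelatin yet faster in the blend, multiplying the gap between them. Here the technician and students use the same stock in the same gels and buffer, so any effect of size is already included in the measurement.

1. Equilibrate the test channels in the class saline. Mobility depends on the medium as well as on the gel.
2. Note each channel's length L and resistance R. Gelatin tends to raise resistance and polyacrylate to lower it, so one reading cannot serve both recipes.
3. Apply the class current I and work out E = IR/L. This keeps a difference in field from being mistaken for a difference in mobility.
4. Film the front for matching intervals with the supply on and off. The second interval estimates how much advance comes from diffusion.
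5. Compute μ = (v_on − v_off)/E for every channel, and average by recipe. The spread among the three channels shows demonstrators how much variation to expect.
6. Divide the blend's mean by the plain gel's mean. This is the ratio the students will be measuring, so it needs no adjustment.
7. Read the time to reach 2 mm from the powered films. This includes diffusion, just as the students' timings will.
8. Take a final resistance reading after a full class-length run. An increase may indicate loss of polyacrylate.

Head the answer sheet "Apparent mobility of 40 kDa dextran in saline" so that its scope is clear. Reports of size effects disagree, so if the course ever adopts another dextran, check it by repeating these steps in both gels.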